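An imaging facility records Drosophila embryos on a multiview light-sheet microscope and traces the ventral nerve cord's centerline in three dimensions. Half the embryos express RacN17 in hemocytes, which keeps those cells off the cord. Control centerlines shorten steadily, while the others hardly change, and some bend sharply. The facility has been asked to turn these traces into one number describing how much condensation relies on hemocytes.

Start from what produces each trace. Let C be normal fractional shortening and H the amount lost without hemocytes. An embryo lacking them shortens by C − H, and the desired quantity is H/C.

RacN17 leaves hemocytes alive in the head, where they go on secreting collagen IV. Such embryos develop herniated guts and deformed cords, and condense less than embryos with no hemocytes. Calling this extra loss D gives:

1 − (C − H − D)/C = H/C + D/C.

The estimate is too high by D/C, however accurate the optics. Evidence for this bias rests on few embryos and supplies no correction factor, so eliminate D by eliminating the cells.

1. Use a serpent allele that prevents hemocyte formation, or drive UAS-hid with an early hemocyte-specific GAL4, which needs its own validation. Include a GAL4-independent cord label and a marked homolog to identify control siblings.
2. Stain parallel embryos at stages 13–14 and later, counting hemocytes everywhere, especially in the head. If possible, confirm reduced cord collagen IV without anterior buildup. If cells survive, strengthen expression or report partial depletion, which probably understates dependence.
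3. Score gut herniation and cord kinks or breaks throughout each recording. Report their frequencies and analyze affected embryos separately.
4. From stage 15, record length and tail position every few minutes. Compare the fast tail-to-head phase, about three hours, and the slow symmetric phase, about nine hours, at matched ages.
5. Compute S = (initial length − final length)/initial length. Then H/C = 1 − S(depleted)/S(control).

This ratio covers all hemocyte functions, including corpse clearance. To check the bias on your own instrument, compare the existing RacN17 traces with the hemocyte-free ones.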